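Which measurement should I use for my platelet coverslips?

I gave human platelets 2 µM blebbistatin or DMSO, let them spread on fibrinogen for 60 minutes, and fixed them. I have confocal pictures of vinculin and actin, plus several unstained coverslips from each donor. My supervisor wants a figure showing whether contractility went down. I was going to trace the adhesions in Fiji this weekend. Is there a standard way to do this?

Best answer: Tracing adhesion length is the usual first choice, but length barely responds at this dose, even with super-resolution. The packing inside loosens instead. Image vinculin by STORM, cluster it with DBSCAN, and measure cluster area and localisations per cluster area. Expect larger, sparser clusters. Use STED for background-subtracted actin intensity divided by bundle width and for median myosin IIA cluster intensity, both of which should fall. Stain and image each donor's pair identically. These are indirect markers with limited evidence behind them, so verify the force loss on microposts.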